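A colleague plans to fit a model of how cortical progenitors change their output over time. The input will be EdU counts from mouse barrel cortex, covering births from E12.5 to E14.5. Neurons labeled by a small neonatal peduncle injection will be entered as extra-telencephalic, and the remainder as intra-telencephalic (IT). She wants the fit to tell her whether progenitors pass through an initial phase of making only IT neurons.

Counts like these arise when tracer travels back from axons at the injection site, so a blank neuron has no demonstrated target. Small peduncle injections miss essentially the entire E12.5 cohort, as does callosal tracing. Her table would therefore contain an opening IT phase whatever those cells really are. She should identify IT neurons by filling the callosum with a second color at postnatal day 5, a workable approach though not one shown to be more accurate. She should fit only positively traced cells, list the rest as unclassified, and claim no initial IT phase from them.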